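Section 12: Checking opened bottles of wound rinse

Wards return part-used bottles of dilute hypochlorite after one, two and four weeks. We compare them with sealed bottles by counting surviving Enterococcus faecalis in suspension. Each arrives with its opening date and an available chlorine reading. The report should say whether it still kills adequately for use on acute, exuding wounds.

1. Suspend cells in sterile broth (casein peptone 15 g/L, soy peptone 5 g/L, NaCl 5 g/L, pH 7.2). Peptides approximate exudate's chlorine demand, whereas low albumin alone flatters weakened rinses.
2. Combine 0.5 mL with 0.5 mL of 3 g/L albumin for two minutes. Omit erythrocytes, which can mask activity even at realistic protein levels.
3. Add 4 mL of rinse, leaving 2 g/L peptone and 0.3 g/L albumin.
4. Neutralize and plate at 1, 5 and 15 minutes to catch delayed killing.
5. Cross-check against equally diluted acute exudate, because validation is sparse.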